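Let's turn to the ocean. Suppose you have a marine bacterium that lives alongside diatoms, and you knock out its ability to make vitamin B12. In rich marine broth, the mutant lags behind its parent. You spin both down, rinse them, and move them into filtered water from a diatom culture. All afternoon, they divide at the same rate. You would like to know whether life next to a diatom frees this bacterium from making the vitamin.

Ask what those cells brought with them. Your rinse removed the B12 outside, but the B12 inside keeps working and gets shared between daughters. If a cell starts with sixteen times what it needs, it can halve that stock four times. There goes your afternoon. And the lag in broth? That tells you about demand in broth. On different food, the same stock could be plenty.

So you run the stock down first. Check that the mutant needs B12 in defined medium, and find a dose at which the culture stops early but stays alive. Grow mutant and parent on that dose, and on a high dose too, so that you can't blame the change of medium. Now put each into the diatom water, with and without enough B12 to rescue growth, and keep counting for many generations.

If just the starved mutant stops, and B12 restores it, your afternoon's growth probably ran on savings. If it never falls behind, you can start asking whether the water supplies B12 or the cells manage without it. I'm reasoning from narrow evidence on another cofactor, which is why you do the test.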